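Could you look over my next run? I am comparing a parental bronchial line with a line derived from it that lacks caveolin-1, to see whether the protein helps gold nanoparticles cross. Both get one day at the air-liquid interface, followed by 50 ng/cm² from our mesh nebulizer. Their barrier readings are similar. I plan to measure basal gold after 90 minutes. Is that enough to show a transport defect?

It isn't, because your lines may accumulate very different amounts of surface fluid. A deeper layer means more dilute gold and a longer route, which could mimic your defect. Add about ten spare inserts per line and withdraw their fluid, unrinsed, just before dosing. Calculate micrometres of depth as 10 × µL / cm², using confocal imaging below about 10 µm, and add the nebulized depth. At 90 minutes and 24 hours, analyse apical washes, cells and basal medium separately. Depth's role is not established, so if the wetter line lags and then recovers, retest at equal depths before crediting caveolin-1.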